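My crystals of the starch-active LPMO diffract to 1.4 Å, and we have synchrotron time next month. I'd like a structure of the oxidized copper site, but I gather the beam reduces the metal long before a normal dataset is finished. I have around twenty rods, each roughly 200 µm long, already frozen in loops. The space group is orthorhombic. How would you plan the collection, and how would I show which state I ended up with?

I'd merge low-dose helical sweeps from several rods, aiming below about 20 kGy, even at some cost in resolution. Reduction can begin within tens of kGy, so plan the attenuation in RADDOSE-3D using the measured flux.

Match the beam to the rod width and locate crystals optically, since X-ray rastering spends your dose. Start with ten rods, 30 to 40° each, in varied orientations, and merge the isomorphous ones. Then repeat the sweeps and finish with a high-dose set for comparison.

Cu(II) should show an equatorial and often an axial water, which fade as T-shaped Cu(I) forms. Compare them in difference maps and refine without copper distance restraints. For independent evidence, request XANES on spare rods at matched doses, counting the scan's own dose. A shoulder growing near 8983 eV marks Cu(I).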